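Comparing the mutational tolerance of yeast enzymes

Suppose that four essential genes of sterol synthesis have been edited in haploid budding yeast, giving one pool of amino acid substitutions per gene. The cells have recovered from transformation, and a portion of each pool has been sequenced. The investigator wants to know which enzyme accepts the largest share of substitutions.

The usual approach counts every detected variant as tolerated, but defective cells can linger after recovery, probably on leftover enzyme. They vanish at different rates for different genes, so early counts inflate tolerance unevenly and can reverse a ranking. Keep the pools growing exponentially for about 15 more generations, sequencing at 0, 5, 10 and 15 at comparable depth per variant. Plot each gene's missing fraction against generations. Fifteen is only a starting point borrowed from bacteria, so continue until every curve flattens. At that shared endpoint, divide substitutions detected by substitutions designed.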